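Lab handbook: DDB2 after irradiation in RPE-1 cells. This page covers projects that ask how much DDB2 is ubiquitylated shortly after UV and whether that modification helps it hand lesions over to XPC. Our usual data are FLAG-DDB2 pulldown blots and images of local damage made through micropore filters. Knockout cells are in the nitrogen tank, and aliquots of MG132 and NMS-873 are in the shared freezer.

1. **Begin with drug-free cells.** Preincubating with either inhibitor seems a natural way to save conjugates, but it can prevent much of the induced modification. Both probably lock up ubiquitin before irradiation, so choosing p97 over the proteasome offers no protection.

2. **Collect early.** Start at 15 minutes after 30 J/m² UV-C and bracket that time to locate your peak. Denature the lysate and digest with nuclease, or you may lose the lesion-bound protein.

3. **Validate any inhibitor you need.** Other groups report differing outcomes, so run vehicle, pretreatment and addition at or after UV side by side. Late addition has not been validated. Use it only if it improves on vehicle. Recheck if you shorten treatment, harvest later or isolate chromatin.

4. **Pair every treatment with a no-UV sample.** Calculate (ubiquitin/recovered DDB2) for each sample and divide by that ratio in no-UV vehicle. This corrects for recovery and reveals changes in baseline.

5. **Examine XPC ubiquitylation and, ideally, free ubiquitin.** A fall in both points to a cell-wide shortage, an explanation that otherwise remains inferred.

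6. **Score images as retention only.** Under p97 inhibition, DDB2 spots can brighten even as its ubiquitylation falls.

7. **Test function by rescue.** Put wild-type DDB2 or a version lacking residues 1 to 40 into the knockout. Expect the truncated protein to show little or no induced smear and to stay at damage somewhat longer. Verify ligase assembly and modification of other substrates, so that a broken complex is not mistaken for a retention effect.

8. **Finally, inhibit p97 in the mutant.** Image DDB2, XPC and TFIIH. A further loss of XPC or TFIIH with unchanged DDB2 exposes other drug effects, such as reduced XPC ubiquitylation. Knockout cells alone cannot make this distinction, since removing DDB2 also removes that modification.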